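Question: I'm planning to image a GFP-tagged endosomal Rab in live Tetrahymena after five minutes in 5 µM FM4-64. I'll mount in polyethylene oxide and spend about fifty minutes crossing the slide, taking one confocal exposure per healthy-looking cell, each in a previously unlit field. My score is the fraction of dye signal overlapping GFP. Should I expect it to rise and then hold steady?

Best answer: People will warn you about cumulative bleaching, but single exposures of fresh fields largely dispose of that. Think instead about how much longer your last cells will have been held still than your first. Cells sense physical interference, and what they do about it gets recorded as ordinary behaviour. Electrophysiologists meet this when sealing a pipette onto one cultured neuron makes some nearby neurons fire more readily for several minutes.

Your interference is the mount. Some immobilized Tetrahymena develop what appear to be multivesicular phagosomes, perhaps from stress, and these take up FM4-64. More cells have them as the slide ages, especially in polyethylene oxide. So don't count on a plateau. If the bodies lack your Rab and hold a fraction f of the dye, your score is multiplied by 1 − f, which could look like dye leaving the Rab compartment. If they carry the Rab or autofluoresce, it could climb instead. Both biases are predictions, as the bodies have only been described qualitatively.

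Image early, since endosomal Rabs show overlap within ten minutes, and use a trial slide to decide how often to remount. Before each capture, hide GFP and focus through the dye channel. Accept only cells with few or no phagosome-sized bodies containing smaller vesicles, taking care not to reject ordinary food vacuoles or the normal posterior clumps of endosomes. Then plot overlap and rejection rate against time since mounting to check for remaining drift.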